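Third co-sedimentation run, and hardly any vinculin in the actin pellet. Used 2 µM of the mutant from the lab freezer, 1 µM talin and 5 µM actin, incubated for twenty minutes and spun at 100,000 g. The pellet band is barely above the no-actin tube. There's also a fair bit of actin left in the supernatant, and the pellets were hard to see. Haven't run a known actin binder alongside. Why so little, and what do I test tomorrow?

I'd suspect poor actin polymerisation or pellet loss first, since about 90% of your actin should sediment. Next come autoinhibited proteins, then the wrong or degraded mutant.

1. Test actin alone. Polymerise 20 µM for an hour in 50 mM KCl, 2 mM MgCl2 and 1 mM ATP, dilute to 5 µM and spin for 30 minutes. Mark the pellet side and pipette opposite it. If actin stays soluble, replace it.
2. Run vinculin tail or α-actinin alongside as a positive control.
3. Compare your mixture at 50 mM and your usual salt, counting carryover, since high salt weakens binding. If only the control binds, try a talin vinculin-binding fragment as activator.
4. Check the mutant's identity and integrity. N773A/E775A is activating, whereas I997A impairs actin binding.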